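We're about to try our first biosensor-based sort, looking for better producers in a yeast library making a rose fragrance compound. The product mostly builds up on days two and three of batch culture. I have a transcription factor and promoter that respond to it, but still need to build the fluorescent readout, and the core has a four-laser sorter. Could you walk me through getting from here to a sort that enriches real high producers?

I'd drive mScarlet-I from your promoter, integrate it, and sort on red divided by forward scatter (FSC-H) using 561 nm excitation. Avoid the usual mNeonGreen/mScarlet-I ratio: by day two glucose is usually gone, and some cells acidify and lose green, so you could end up sorting on pH. Your other main risk is cross-talk, since both 2-phenylethanol and geraniol diffuse between cells.

- Run a dose response in spent medium to check that the sensor isn't saturated at your titers.
- Check that a constitutive mScarlet-I control tracks FSC-H and gives one red/FSC-H peak on days two and three.
- Coculture marked high and low producers, and sample at 24, 36, 48 and 72 hours. Sort when they separate best.
- If they converge, wash, dilute and incubate for four to six hours with a destabilized reporter, or use droplets.
- Gate live, unbudded singlets of similar size, cover the library tenfold, and collect the top 1 to 2% for two or three rounds.
- Include one dim sort before production starts, to remove always-on mutants.

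Finally, compare about 50 clones with the parent by GC or HPLC.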